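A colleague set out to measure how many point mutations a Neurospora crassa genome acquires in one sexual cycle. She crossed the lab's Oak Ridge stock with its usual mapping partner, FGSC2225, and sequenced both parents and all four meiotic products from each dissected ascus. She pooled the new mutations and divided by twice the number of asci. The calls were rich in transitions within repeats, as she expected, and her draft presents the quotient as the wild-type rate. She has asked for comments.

The quotient is probably about half the proficient rate. FGSC2225, the Mauriceville isolate, carries a defective rid gene and performs little repeat-induced point mutation (RIP). RIP occurs while the parental nuclei are still separate, and a proficient mate does not make up the loss. The pooled spectrum looks normal because Oak Ridge alone supplies plenty of transitions.

The existing reads are enough to repair the analysis. She should count each 2:2 mutation once per ascus, list 3:1 events apart, and identify the parent of origin from neighboring polymorphisms. Within duplicates, their flanks and the remaining sequence, she should divide counts by the recovery fraction for simulated mutations. Each parent's corrected sum, divided by the number of asci, is its rate.

If Oak Ridge shows dense, strand-clustered transitions in repeats and Mauriceville only scattered changes, she should report the Oak Ridge rate unhalved and give Mauriceville its own row. That row deserves a measured value, since the defect may be partial. Calling any rate typical will require further crosses with other proficient strains.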